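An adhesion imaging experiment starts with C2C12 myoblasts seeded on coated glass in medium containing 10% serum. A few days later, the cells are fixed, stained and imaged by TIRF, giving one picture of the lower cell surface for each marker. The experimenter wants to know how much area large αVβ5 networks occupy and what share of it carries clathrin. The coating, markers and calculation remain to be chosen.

An image records only what has assembled before fixation, so culture time must exceed assembly time. Large networks need about ten days on vitronectin, although it binds αVβ5, but only one to three on fibrillar collagen I. A short experiment therefore calls for collagen.

Collagen forms fibrils when neutral and warm, so prepare it cold. On ice, mix eight volumes of 3–4 mg/mL rat-tail stock, one of 10× DMEM and one of 10× reconstitution buffer, reaching about 26 mM sodium bicarbonate, 20 mM HEPES and pH 7.4. Centrifuge for 3 minutes at 9,000 g and 4 °C. Because TIRF excites only the nearest 100–200 nm, spread a very thin film on chilled coverslips. Allow 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂. Seed onto the wet film and fix 48–72 hours later.

Next, consider what generates each signal. Integrin, seen as αV or tagged β5, comes from both focal and non-canonical adhesions. Stonin1 comes from the non-canonical kind, including plaques and retraction fibers. The network, N, is therefore the interconnected region with both signals and no paxillin or vinculin.

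Clathrin signal, C, comes from pits and from lattices scattered through N. It follows that:

Coverage = area(C within N) / area(N).

Defining N from clathrin would force coverage to 100%. Since true coverage is low, perhaps a fifth on limited evidence, it would also discard most of the network.

If N is real, Matrigel should suppress it while sparing coated pits, and removing β5 should disperse stonin1.

The opening premise is an observation without a known mechanism, and it may fail with dilute acidic collagen or without serum. As the timing lacks a quantified comparison, test it by counting the proportion of network-bearing cells on each coating at 24, 48 and 72 hours.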